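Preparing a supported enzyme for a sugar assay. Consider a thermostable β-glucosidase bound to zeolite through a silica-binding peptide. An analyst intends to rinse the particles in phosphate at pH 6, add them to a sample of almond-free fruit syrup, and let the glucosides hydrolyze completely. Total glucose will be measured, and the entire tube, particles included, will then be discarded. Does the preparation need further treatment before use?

It does not. Crosslinking strength matters when the enzyme must remain on its support. A short, cold exposure to 0.5% glutaraldehyde then leaves about half removable by betaine, so one starts at 10% and verifies with that eluent.

This tube, however, is used once and thrown away. The peptide survives the preliminary phosphate rinses unaided, and any enzyme released afterward simply goes on hydrolyzing the same sample. The analyst should therefore bind the enzyme, rinse the particles, and run the digestion without crosslinking.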